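In rodent malaria schizonts that arrest without forming merozoites, Hoechst and Giemsa give very different counts. Over a third can show more than ten Hoechst foci while only a few percent show more than ten Giemsa nuclei. Calling every focus a nucleus makes a defect that looks severe by Giemsa look mild. This is not a like-for-like comparison, because preparation and imaging also differ and could contribute to the gap.

Your best bet is to read foci as chromosome sets and count Giemsa nuclei separately. Plasmodium segregates chromosomes within an intact nuclear envelope, so the likely reason for the extra foci is that segregated sets share nuclei that have missed their final division. Alternatively, Giemsa may merge crowded but separate nuclei. Reporting both counts exposes the disagreement whichever is right.

The gap is known in late blood-stage cultures of a Plasmodium berghei pbsip2 conditional knockout. Check before equating foci with nuclei in other arrested mutants or species. Counting foci remains reasonable in fully segmented schizonts, where each nucleus holds one genome.

1. Grow synchronized mutant and control cultures in parallel, starting six hours after injecting mice with mature schizonts. Make Giemsa-stained thin smears every two hours until after controls mature, from about 18 to 28 hours after injection. Count nuclei and record merozoite formation separately.
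2. At the last time point, stain an aliquot of each culture with Hoechst 33342 (typically 1 µg/ml in PBS) for ten minutes at 37°C, and count the foci.
3. Score both stains blind with identical bins, such as 2–5, 6–10 and more than 10 for parasites that typically make 12–13 merozoites. A reasonable starting sample is 100 schizonts per stain and condition in each of three independent experiments.
4. Compare mutant with control within each stain. Expect Hoechst to show some reduction even when it makes the defect look mild.
5. Assess DNA replication separately, for which Hoechst flow cytometry of schizonts is workable. DNA content similar to controls argues against a large replication defect but does not exclude a modest one.

If your conclusion depends on whether the final nuclear division happened, check that the stains agree in segmented controls, and correct the scoring if they do not. Where they disagree only in unsegmented schizonts, use an envelope marker or electron microscopy: foci sharing an envelope indicate undivided nuclei, while separate envelopes indicate Giemsa undercounting.

By default, report "Giemsa nuclei" and "Hoechst foci" as separate measurements. Describe many foci with few nuclei and normal DNA content as likely chromosome segregation without the final nuclear division.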